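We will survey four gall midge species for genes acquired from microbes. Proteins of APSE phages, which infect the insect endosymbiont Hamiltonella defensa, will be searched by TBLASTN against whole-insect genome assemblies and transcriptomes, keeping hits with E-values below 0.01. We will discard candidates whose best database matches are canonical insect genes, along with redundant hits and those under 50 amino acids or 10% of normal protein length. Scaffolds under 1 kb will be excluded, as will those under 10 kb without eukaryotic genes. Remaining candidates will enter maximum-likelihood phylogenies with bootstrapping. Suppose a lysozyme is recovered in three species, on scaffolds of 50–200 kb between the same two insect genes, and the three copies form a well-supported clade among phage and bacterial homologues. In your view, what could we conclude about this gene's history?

The lysozyme was most likely acquired horizontally from a phage or bacterium once, before these three midge species diverged, and then inherited vertically.

Symbiont DNA or misassembly can put a microbial gene into an insect assembly, but neither would plausibly place it between the same two insect genes, on long scaffolds, in three separate species. That shared position supports a single ancestral insertion. The well-supported clade agrees with one origin, and its placement among phage and bacterial homologues indicates a microbial source, although not necessarily APSE itself. The fourth species may have branched off before the transfer, lost the gene, or have a gap in its assembly.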